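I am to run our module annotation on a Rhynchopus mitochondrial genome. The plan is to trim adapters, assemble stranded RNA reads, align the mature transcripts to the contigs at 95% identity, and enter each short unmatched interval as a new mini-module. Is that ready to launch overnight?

I hesitate over letting one similarity test decide what is absent. Anything chemically altered can fail such a test while still being there. It is like assaying plant cells for a phenolic compound after they have attached sugars to it: much of it goes uncounted.

My aligner would likewise disown altered RNA, leaving me with modules too short and too numerous. And diplonemids do alter theirs, with dense A-to-I and C-to-U editing, often at module ends.

So I need another step before launching. For every interval, I will extend both neighbours into their genomic flanks without gaps, accepting cDNA G over genomic A and cDNA T over genomic C. Very short fits prove little, but where a longer one holds, I will move the boundary, record the edits and add no module.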